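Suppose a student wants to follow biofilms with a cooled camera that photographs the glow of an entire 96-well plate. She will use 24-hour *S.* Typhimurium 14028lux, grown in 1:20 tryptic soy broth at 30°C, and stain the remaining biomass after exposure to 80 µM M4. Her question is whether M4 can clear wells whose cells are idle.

**1. What is the customary way to idle the cells, and what is wrong with it?**

It is to add 0.02–0.2% sodium azide, a preservative dose far too weak for this biofilm. Whichever detector is used, extinguishing the glow that reports metabolism requires roughly 6% (w/v) for 2 hours.

**2. How should she proceed?**

She should image a 0.5–10% series and untreated wells every 15 minutes at fixed exposure, choosing the mildest pretreatment that fully suppresses light. She then adds M4 or vehicle, with azide either retained or removed, and stains at 2 and 4 hours. Equimolar NaCl (5.4% for 6%) goes through imaging and staining, and colony counts check survival. Azide is very poisonous and must never reach acid or a drain.

**3. Is this certain to settle her question?**

No. The 6% dose preserves biomass and reversibly blocks M4, probably by stopping respiration, yet its 0.92 M salt load cannot be ruled out beforehand. If she needs 6% and NaCl is inert, she should use that dose throughout treatment. If NaCl copies azide, she should change to a low-salt arrest.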